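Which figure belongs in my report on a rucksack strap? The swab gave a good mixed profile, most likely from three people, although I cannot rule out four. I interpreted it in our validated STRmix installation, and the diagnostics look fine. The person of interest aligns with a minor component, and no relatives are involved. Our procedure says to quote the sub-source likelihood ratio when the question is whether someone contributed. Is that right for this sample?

Yes, quote the sub-source likelihood ratio (LR) as your procedure says.

That label causes trouble when the number behind it combines loci without tracking contributor position. MaSTR's Simple LR, which has been called "sub-source", does this. It tends to run high for minor donors and can put non-contributors above 1 when the model includes an extra person. MaSTR users should therefore report its Overall LR.

You used STRmix, whose sub-source LR already accounts for contributor order using whole-profile results. For one person of interest and N unrelated unknowns under the alternative, this amounts to multiplying across loci within each position and averaging the N products. You have nothing to correct. Switching to its sub-sub-source figure would answer the narrower question of whether the person is one particular component.

Carry on with the normal workflow:

1. State the propositions. For three contributors, compare the person of interest plus two unknowns with three unknowns, all unrelated.

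2. Use your validated settings and allele frequencies, and record the software version so that a reviewer can check the definitions.

3. Run the four-person model too, since you consider it plausible. Undercounting can falsely exclude a minor donor, and a stable result for the major donor does not establish the count.

4. Inspect the diagnostics for each model and repeat the runs. Investigate differences much greater than tenfold between repeats.

5. If the minor component is at trace level and extract remains, consider reamplifying it, because dropout can change an LR greatly.

6. Complete any non-contributor checks your procedure requires. No more than about one in a thousand simulated non-contributors should reach an LR of 1,000.

7. Report the sub-source LR with its propositions and assumed contributor number, and say whether the conclusion differs between three and four people.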